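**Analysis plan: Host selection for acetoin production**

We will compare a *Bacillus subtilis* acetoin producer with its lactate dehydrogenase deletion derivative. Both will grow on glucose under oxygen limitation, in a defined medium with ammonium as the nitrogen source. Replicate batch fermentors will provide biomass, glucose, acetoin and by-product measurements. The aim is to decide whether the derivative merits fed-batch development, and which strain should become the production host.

The deletion strain will have to grow with little oxygen, without one route for regenerating NAD+, in a medium containing no urea. In *Corynebacterium glutamicum* making 3-amino-4-hydroxybenzoate, a Δldh strain grows poorly under such conditions yet outproduces its parent, and urea improves its growth. A growth cut-off would reject the better producer there. That evidence covers one strain and may not extend to *Bacillus*, so we will treat urea as something to test.

**Design.** We will grow both strains side by side, with and without urea, in replicate. We will compare doses because none is established as best. Volume, agitation, aeration, temperature and pH will be matched. Zero dissolved oxygen will not be accepted as evidence of equal oxygen supply.

**Batch analysis.** At a common time, we will report biomass, titre, product per biomass and by-products. No strain will be excluded on growth alone. Product per biomass will be used only for shortlisting and read alongside titre, since halving biomass doubles the ratio without adding any product.

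**Effect of urea.** For each strain, we will subtract the mean without urea from the mean with it, separately for biomass and titre. We will then compare these changes between strains, with uncertainty estimated from the replicates. We will infer no mechanism, as a response neither confirms nor excludes a redox limit.

**Choice of medium.** If urea improves the mutant's growth without costing titre, both strains will receive it in fed-batch. Equal gains will count as a general medium improvement. If it has no effect and the mutant grows slowly, we will look for another limit while retaining the mutant if its titre is good.

**Final selection.** We will run both strains in fed-batch in the same medium, measuring by-products again because the batch pattern may not hold. Yield will be acetoin formed divided by glucose consumed. The strain with the better fed-batch titre and yield will become the host.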